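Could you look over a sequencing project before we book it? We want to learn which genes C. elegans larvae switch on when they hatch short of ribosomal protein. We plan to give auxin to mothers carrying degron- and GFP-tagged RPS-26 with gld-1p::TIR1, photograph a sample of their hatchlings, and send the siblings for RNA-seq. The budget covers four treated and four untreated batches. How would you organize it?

Move to sun-1p::TIR1 before you pay for any libraries. Maternal auxin lowers hatchling RPS-26 with that driver, but a gld-1p line leaves it unchanged even at 1 mM. You could end up sequencing eight batches with normal RPS-26.

The reason is still open. Possibly gld-1p acts in the distal germline while sun-1p persists into the early embryo, or perhaps that particular line makes too little TIR1. The evidence comes from a single line per driver, dosed differently. Either explanation leads to the same plan.

Rear well-fed mothers at 25°C, withholding auxin until L4, and then give 250 µM IAA for 24 hours. Collect embryos and hatch them without auxin, alongside embryos from untreated mothers of the same strain. In every batch, measure GFP per pixel in many fresh hatchlings, expecting about a tenth less after treatment. Harvest the siblings promptly, since the deficit largely disappears during L1.

If brightness does not fall, check your auxin and degron. Submit only the treated batches with a confirmed drop, together with their matched controls.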